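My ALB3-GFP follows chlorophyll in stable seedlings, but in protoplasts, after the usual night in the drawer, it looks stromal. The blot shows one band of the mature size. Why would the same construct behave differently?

My first suspect is the night in the drawer. Your seedlings make ALB3-GFP under light, whereas the protoplasts make it all in darkness. Import and transit peptide cleavage continue in the dark, but thylakoid delivery can stall, leaving even a very hydrophobic protein in the stroma, probably because the proton motive force is weaker. That isn't established for ALB3, so test it. A mature band shows processing, so it doesn't tell you whether the protein reached the membrane.

These are the causes I'd consider, in order:

1. Darkness is limiting insertion. Incubate for 12 hours at 22 °C in a clear, humid box, starting with the plants' growth light and dimming it if the cells look stressed. For overnight runs, grow donors on a reversed 12 hours light, 12 hours dark cycle, so incubation falls in their day and more cells stay healthy. Five hours of light may also rescue cells already left in the drawer.
2. Transient expression is swamping the insertion machinery. Suspect this if dim cells look right and bright ones look stromal. Use a quarter of the plasmid, made up with carrier DNA, and image at 6 to 8 hours, or switch to the native promoter.
3. The protein is inserted but looks different. Chlorophyll fluorescence comes mostly from grana, while ALB3 favours unstacked membranes, so it can appear to fill the gaps. Compare single optical sections of seedlings and protoplasts at the same zoom, without saturated pixels.

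The quickest test is to transfect at your usual and quarter doses, then split each between a lit plate and a foil-wrapped plate beside it. Include a stromal GFP control, which should stay distinct from chlorophyll in both, and score about 20 cells of similar brightness per condition. Improvement with light points to the first cause, and improvement with less DNA to the second.

If the images are ambiguous, lyse the chloroplasts hypotonically, pellet the membranes and wash them with 0.1 M sodium carbonate. Blot equivalent fractions for GFP, with Rubisco and LHCII as controls. Inserted ALB3 should stay in the pellet, although aggregates can too.

Should neither change help, make protoplasts from the stable line to check whether isolation itself alters the pattern, and rely on the seedlings for localisation.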